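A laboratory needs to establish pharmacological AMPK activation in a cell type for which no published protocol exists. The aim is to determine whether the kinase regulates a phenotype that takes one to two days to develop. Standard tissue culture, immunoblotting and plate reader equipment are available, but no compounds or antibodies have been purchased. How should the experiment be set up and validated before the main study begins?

Start with the direct activator MK-8722, and confirm with a mechanistically different one, such as AICAR (0.5 to 1 mM). Buy antibodies against phospho-ACC (Ser79), phospho-AMPK (Thr172) and both total proteins.

- Titrate 0.01 to 10 µM for one hour in the study medium, with matched DMSO. Judge by phospho-ACC, since Thr172 may barely change. Thr172 rising after phospho-ACC plateaus suggests, but does not prove, energy stress. The top doses can impair mitochondria without killing cells, which could itself alter your phenotype.
- Retest the lowest effective doses at 6, 24 and 48 hours, refreshing daily if the signal fades.
- Check toxicity by cell counts or crystal violet, because metabolic changes distort ATP and MTT assays.
- Lyse quickly on the plate with phosphatase inhibitors, as handling activates AMPK.

Proceed with the lowest nontoxic dose giving sustained activation, probably around 1 µM. Attribute the phenotype to AMPK only if combined α1/α2 knockdown or knockout blunts it, as Compound C is too nonselective.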